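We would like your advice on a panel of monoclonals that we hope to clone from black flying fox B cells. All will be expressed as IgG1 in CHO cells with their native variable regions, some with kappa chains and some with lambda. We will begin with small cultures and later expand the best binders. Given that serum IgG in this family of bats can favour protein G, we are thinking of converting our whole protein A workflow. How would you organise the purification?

Matching the resin to serum IgG is customary, but it can make you abandon one that works. Recombinant black flying fox IgG1 with a kappa chain and mouse or human variable regions purifies from CHO cultures on either resin. Protein A gives similar purity and antigen binding that is no worse. Your native variable regions and lambda chains go beyond that format, so expect capture but verify it for each clone.

Pass each small, clarified harvest over protein A, well within capacity. Wash with 25 mM Tris, 25 mM NaCl, pH 7.4, then elute with 100 mM sodium acetate, 150 mM NaCl, confirmed by meter to be pH 3.0. Neutralise the fractions.

Compare heavy chain in equivalent portions of load, flow-through and eluate, since a clean eluate alone does not reveal losses. Where plenty runs through, offer that fraction to protein G, eluting with 100 mM glycine, pH 2.7. Move a clone to protein G if this recovers it, and expand all the well-captured clones on your existing protein A workflow.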